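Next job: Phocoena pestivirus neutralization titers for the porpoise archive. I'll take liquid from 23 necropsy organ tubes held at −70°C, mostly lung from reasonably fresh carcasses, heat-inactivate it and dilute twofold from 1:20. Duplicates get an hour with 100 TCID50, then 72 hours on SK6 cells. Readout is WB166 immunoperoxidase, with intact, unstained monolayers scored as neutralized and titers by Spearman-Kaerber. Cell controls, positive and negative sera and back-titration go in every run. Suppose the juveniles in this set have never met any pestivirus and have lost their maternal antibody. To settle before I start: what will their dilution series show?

Your liquid will be a mixture of blood, tissue fluid and lysed cell contents, and in these juveniles it brings no pestivirus antibody to the plate. A false titer would therefore need something else to remove the inoculum or stop it producing antigen, while leaving the monolayer intact.

The first candidate is nonspecific inhibition during the hour with virus. Lung fluid contains complement, surfactant, mucus and lipid breakdown products, any of which might affect an enveloped virus. Heating removes complement activity, and the rest is diluted at least twentyfold. To leave a well unstained, it would have to eliminate about 99% of your 100 TCID50, since a few survivors can make visible foci in 72 hours. That is unlikely with reasonably fresh tissue held at −70°C. Partial inhibition would give fewer foci, but those wells would still score as infected.

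The fluid then reaches the SK6 cells, where hemolysis products, autolysis or bacteria could damage the sheet. This is plausible in the first dilution or two of a poorer sample. However, you require an intact monolayer, so those wells become unreadable and cannot count as neutralized. A quick clarifying spin and a sample-only well at 1:20 would help you recognize this. Finally, residual heme could add peroxidase background, but most leaves with the washes, and it is unlikely to resemble cytoplasmic staining in foci.

Expect intact monolayers with WB166-positive cells in both duplicates from 1:20 through the whole series, looking like your negative serum. There will be no endpoint for Spearman-Kaerber to calculate, so report these juveniles as below 1:20, stating whether that dilution is before or after adding virus. If an occasional tube is toxic at the start, report it as below its first readable dilution. You can run the assay as planned.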